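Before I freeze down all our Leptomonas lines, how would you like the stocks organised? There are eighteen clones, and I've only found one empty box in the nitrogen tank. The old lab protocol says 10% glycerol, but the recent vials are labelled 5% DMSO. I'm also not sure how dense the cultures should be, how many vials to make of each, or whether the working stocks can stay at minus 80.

Make four nitrogen vials per clone, which takes 72 positions and fits an 81-place box with room for the parental line. Treat one as an untouched master and three as replacements, and keep each clone's vials together in numerical order. Make two more per clone as working stocks for the minus 80. They're fine there for a few months, but viability gradually falls, so they should never be the only copy.

Both cryoprotectants work. I'd use 5% DMSO in complete medium with 10 to 20% serum, matching the recent vials, provided one of those thaws well. Glycerol at 10% is a good alternative if a clone recovers poorly, and is more forgiving if cells have to wait on the bench.

Freeze healthy, motile cultures in mid to late log phase, usually around 10 to 20 million cells per ml, at the lowest passage you have. Check for contamination, spin about 10 ml at 1,000 g for ten minutes and resuspend in 3 ml of freezing medium. That gives six 0.5 ml vials with roughly 15 to 30 million cells each. Cool them overnight at minus 80 in a container that drops about 1 °C per minute, then move the nitrogen set on dry ice. Handle four to six clones at a time to limit DMSO exposure and mix-ups, and check container space first, as you'll have 108 vials.

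Label each with clone, date, passage, cryoprotectant and initials, and put the position, genotype and selection drugs in a shared inventory. If another lab can spare eighteen slots, keep the masters in their tank.

After a week, thaw one working vial per clone quickly, dilute into 5 to 10 ml of medium at the usual growth temperature, and restore selection once they're dividing. Keep the cultures going until each has passed that test, and refreeze whenever you're down to two nitrogen vials.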